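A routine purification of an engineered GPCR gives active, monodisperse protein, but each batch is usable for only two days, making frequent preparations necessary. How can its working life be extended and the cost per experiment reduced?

The best first move is to make one large batch and freeze it in single-use aliquots, so the two-day clock starts at thawing. Straight after size exclusion, snap-freeze 10 to 50 µL portions at about 1 mg/mL in liquid nitrogen and store them at −80 °C. Test this on the next prep with 0, 10 and 20% glycerol, comparing binding and size exclusion profiles with fresh protein. Thaw quickly, spin before use and never refreeze. Many receptors keep for months this way.

If it must last longer once thawed, the likeliest limit is gradual unfolding and lipid loss in detergent. Exchange into about 0.01% LMNG/0.001% CHS and keep a saturating, high-affinity ligand present from solubilisation onwards, choosing one that washes out if the assay needs empty receptor. Concentrate sparingly, since detergent accumulates too. Next consider proteolysis, which calls for inhibitors and a cleaner prep, then cysteine oxidation, which 2 mg/mL iodoacetamide before solubilisation helps prevent if you don't need free cysteines.

To distinguish these, compare fresh and three-day-old samples by binding, size exclusion and unboiled SDS-PAGE with and without reductant. Intact protein that aggregates or stops binding suggests unfolding, smaller bands indicate proteolysis, and oligomers that vanish on reduction indicate oxidation. Splitting one batch across the candidate buffers for a week tests the fixes at the same time.

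If freezing fails or experiments run for days, reconstitute into nanodiscs, which often extend life to a week or more, at the cost of some yield. Failing that, freeze membranes from one large culture and do small, one-day purifications on demand. Further stabilising mutations come last because the pharmacology would need revalidating. If you get that far with a receptor made in mammalian cells, check whether the engineering removed a palmitoylated tail cysteine, since its loss may reduce stability in detergent while looking harmless in membranes. To test this, restore it and compare both versions purified in your final detergent.

Most of the savings will come from fewer preps. Beyond that, regenerate affinity resin, use a smaller size exclusion column where the load allows to save detergent, miniaturise assays and group experiments around each thaw. Routine binding assays can often use membranes, saving purified receptor for work that needs it.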